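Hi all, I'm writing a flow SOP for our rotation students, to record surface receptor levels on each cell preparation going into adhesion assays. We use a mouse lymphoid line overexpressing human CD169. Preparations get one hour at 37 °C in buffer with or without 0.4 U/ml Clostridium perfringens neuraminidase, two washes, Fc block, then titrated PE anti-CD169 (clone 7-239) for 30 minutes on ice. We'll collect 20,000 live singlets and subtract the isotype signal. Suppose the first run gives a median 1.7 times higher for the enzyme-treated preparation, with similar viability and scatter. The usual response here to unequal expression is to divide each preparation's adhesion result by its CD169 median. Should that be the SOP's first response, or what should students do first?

Dividing by the median assumes that PE signal per receptor is the same in both preparations, so I need to see whether that holds. Similar viability and scatter argue against dead cells or larger cells, and 20,000 singlets make counting noise negligible. Both preparations spend the same hour at 37 °C. Fc block and isotype subtraction should cover most general stickiness.

The enzyme, though, changes the surface the antibody has to reach. CD169 binds sialic acid and can engage sialylated neighbours on its own cell. Neuraminidase removes those ligands and reduces surface charge. Clone 7-239 blocks CD169 adhesion, so its binding could plausibly be sensitive to occupancy or crowding around the ligand site. The same number of receptors might therefore stain more brightly after treatment. An isotype cannot reveal that, and titration does not guarantee access to masked epitopes.

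Could there really be 70% more receptor? Trafficking can act within an hour, so I cannot exclude it, but with one overexpressing line split into two treatments, better access seems more likely. That matters because unmasking is presumably the very effect the adhesion assay is meant to detect. A real 1.7-fold gain in adhesion would vanish on division by a 1.7-fold gain in staining.

To separate these, I need to remove sialic acid while receptor numbers cannot change. Students could lightly fix untreated cells, split them, incubate with enzyme or buffer, then wash and stain as usual. Provided staining survives fixation, a similar increase would point to accessibility, while its disappearance would leave a real surface change open.

I am confident that division should not be the first response, though less sure of the mechanism. The SOP should have students run that fixed-cell comparison first and report adhesion undivided, with the medians alongside. For routine expression matching, they should use a buffer-only aliquot of each starting culture.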